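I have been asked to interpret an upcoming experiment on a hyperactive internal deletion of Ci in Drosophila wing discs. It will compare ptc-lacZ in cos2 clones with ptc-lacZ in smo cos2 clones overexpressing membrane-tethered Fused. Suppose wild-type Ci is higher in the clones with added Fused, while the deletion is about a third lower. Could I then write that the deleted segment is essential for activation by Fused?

Readings like these come from cells that have lost a scaffold, which can change both the baseline and the signalling route. In clones lacking Cos2, membrane-tethered Fu can stimulate wild-type Ci while variants missing Fu sites stay level or drop. Even a hyperactive deletion that responds strongly with Cos2 present can lose activity. So I could not yet call the segment essential.

I would begin by mapping the deletion against S218, S286/T294, S1230 and S1382. It could both relieve inhibition and remove activating sites, so any attribution needs point mutants. Finding the sites intact would not guarantee a response without Cos2.

With each knock-in as the only Ci source, I would run deletion and wild type in smo clones expressing GAP-Fu, alongside both original clone types. That added cross asks whether Fu works when Cos2 is there. I would normalize ptc-lacZ to control anterior-posterior borders from the same experiment, keep each allele's own cos2 baseline, and stain full-length Ci in case the protein is simply scarcer.

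I would also compare the deletion's border in normal and fu^(mH63) discs. Higher activity in normal discs would show that Fu kinase still activates it, although a good border can conceal a partial defect that clones reveal.

As for the drop, its cause is unknown. Active Fu might trap Ci in condensates, excess Fu protein might bind Ci, or the difference might arise because only my baseline clones retain smo. Before making anything of it, I would compare smo cos2 clones with and without GAP-Fu and check that wild type rises. If the deletion still fell, I would try kinase-dead Fu. A similar fall would point to excess protein, and no fall to kinase activity.

For now I would write only that the deletion is not stimulated without Cos2, and let the Cos2-containing clones and the borders decide whether it responds to Fu.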